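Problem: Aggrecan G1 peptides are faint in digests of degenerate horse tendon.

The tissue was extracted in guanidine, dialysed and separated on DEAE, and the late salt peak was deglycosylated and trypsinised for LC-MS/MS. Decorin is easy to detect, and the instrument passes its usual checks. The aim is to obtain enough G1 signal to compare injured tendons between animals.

Likely cause: Proteolysis separates G1 from the glycosaminoglycan chains that hold aggrecan on the column, so it leaves before the late peak. In aneurysmal aorta, this loss outweighs the roughly threefold overall proteoglycan enrichment.

Remedy: Inject equal peptide amounts of unfractionated extract and late peak, and calculate late peak/extract for each domain. Avoid whole-aggrecan totals, where rising G3 can mask falling G1. If the G1 ratio is below one, quantify G1 in the extract. Confirm this in your own tendons, since lightly cleaved material may still gain G1.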